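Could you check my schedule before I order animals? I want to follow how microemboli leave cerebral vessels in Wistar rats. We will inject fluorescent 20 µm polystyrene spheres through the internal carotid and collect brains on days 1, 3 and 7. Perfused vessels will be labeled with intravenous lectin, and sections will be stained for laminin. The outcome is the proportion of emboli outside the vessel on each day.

Keep your schedule. Collection has to move into the first hours when the emboli are small fibrin clots, which can become undetectable in rat brain within a day. Yours are polystyrene, so they will not degrade, and a week suits their slow passage through the wall.

Score each sphere as within the lumen, outside the lumen but within laminin, or beyond laminin. Calculate proportions per rat, excluding failed injections with few or no spheres. Expect most to be intravascular through day 3, and roughly half to be leaving or outside by day 7.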